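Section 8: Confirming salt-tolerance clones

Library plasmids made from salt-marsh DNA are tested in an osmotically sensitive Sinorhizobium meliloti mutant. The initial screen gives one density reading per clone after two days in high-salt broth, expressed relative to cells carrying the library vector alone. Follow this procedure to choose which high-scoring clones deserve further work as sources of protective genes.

1. Challenge the baseline with untransformed cells and an inactive-insert strain. If only vector-alone cells struggle, high scores probably reflect relief from vector harm.
2. Follow early growth at six-minute intervals on linear axes, because final densities can hide lysis followed by recovery.
3. Test supernatants from stalled cultures for plaques on susceptible cells. An intact vector can promote prophage lysis that cloning reduces, although evidence is limited to pBAD30 in E. coli GR536.
4. Rescore against a control that grows like untransformed cells, and advance only salt-specific improvements, since these point to real protection.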